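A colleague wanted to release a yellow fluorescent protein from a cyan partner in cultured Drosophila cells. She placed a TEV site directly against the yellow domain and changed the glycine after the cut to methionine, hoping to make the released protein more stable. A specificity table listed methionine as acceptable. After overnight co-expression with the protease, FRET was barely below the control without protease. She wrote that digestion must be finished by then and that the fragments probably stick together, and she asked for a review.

The remaining FRET should be read as uncut reporter until shown otherwise. A folded domain beside a TEV site probably hinders the enzyme, so much of the substrate can survive overnight in cells. Methionine at P1′, the position after the cut, can then nearly stop cleavage, even though purified enzyme tolerates it.

She should restore glycine and insert a charged spacer of about ten residues, such as one containing a FLAG epitope, between the site and the yellow domain. This can give nearly complete cleavage while preserving the released protein.

To check it, she should measure FRET efficiency in single cells, corrected for bleed-through and direct acceptor excitation, and calculate R = E(with protease)/E(without protease). The cleaved fraction is about 1 − R. She should titrate the protease plasmid and compare designs at one subsaturating dose, looking for R near zero, little scatter, and a calibrated donor-to-acceptor ratio near one. This advice rests on a few HeLa reporters, so a blot for full-length protein would help confirm it in fly cells.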